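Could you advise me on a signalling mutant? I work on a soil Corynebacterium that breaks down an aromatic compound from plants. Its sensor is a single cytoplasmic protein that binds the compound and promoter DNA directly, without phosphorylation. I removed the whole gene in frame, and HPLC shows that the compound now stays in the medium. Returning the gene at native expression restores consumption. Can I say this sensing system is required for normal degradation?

Yes, the ordinary interpretation holds. Extra caution is needed when sensing is split between a kinase and a regulator, because deleting one leaves the other free to cause a defect of its own. Those systems call for a double deletion. Your protein does both jobs itself, so its removal strands no phosphotransfer partner.

Run replicate cultures of the wild type, mutant and complemented strain together, with matched vector controls. Compare consumption rates per unit biomass, with confidence intervals. If the defect and rescue hold, report the requirement for the conditions tested.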